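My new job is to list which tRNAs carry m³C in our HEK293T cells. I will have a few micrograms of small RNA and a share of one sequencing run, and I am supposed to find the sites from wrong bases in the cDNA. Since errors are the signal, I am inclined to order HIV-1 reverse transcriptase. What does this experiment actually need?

I need errors in cDNA that continues past the site, and a sloppy reputation doesn't guarantee those. On synthetic m³C RNA, ProtoScript II stops less than the HIV enzyme, with similar or slightly higher mutation. It also finds nearly all known human tRNA sites. Mismatches alone won't establish methylation, so I need an AlkB-treated portion too. I'll order ProtoScript II, run it for an hour at 42 °C in its supplied buffer with 1 mM dNTPs, 10 mM DTT and RNase inhibitor, and keep only reproducible mismatches that AlkB reduces.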